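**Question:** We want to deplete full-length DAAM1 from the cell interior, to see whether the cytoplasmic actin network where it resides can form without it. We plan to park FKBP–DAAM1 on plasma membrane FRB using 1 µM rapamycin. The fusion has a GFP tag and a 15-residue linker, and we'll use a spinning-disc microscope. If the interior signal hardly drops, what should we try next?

**Best answer:** You're counting on a destination tag to move a protein regardless of what it's attached to. Transport also depends on the cargo, so a perfectly good tag can achieve nothing. One NADPH sensor, for instance, fails to reach mitochondria until an internal linker is shortened, for reasons unknown, although its targeting peptide is fine.

Your cargo's obstacle is probably its attachment to actin, so I wouldn't begin with the linker. Rapamycin alone leaves most DAAM1 in place, and a surviving network could wrongly persuade you that the formin is dispensable.

Check that free FKBP moves, which clears the drug and anchor. Then loosen DAAM1 by adding 500 nM latrunculin A together with 1 µM rapamycin. After about 15–20 minutes, when actin foci have appeared and the fusion is at the membrane, wash three times quickly with warm medium that still contains rapamycin. Image an actin reporter right away, since regrowth starts within three minutes. Run the same pulse without rapamycin too. Those cells should rebuild their interior network, while cells with relocated DAAM1 should fail to.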